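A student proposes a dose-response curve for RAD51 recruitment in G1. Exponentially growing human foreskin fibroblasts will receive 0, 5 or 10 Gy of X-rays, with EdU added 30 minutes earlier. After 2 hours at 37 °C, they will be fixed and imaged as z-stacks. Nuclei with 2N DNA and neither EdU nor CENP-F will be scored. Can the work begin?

Exposure and classification take place at different times in this design. When subjects can advance a stage between the two, an effect that began in one stage is easily attributed to the next.

A fibroblast struck in G2 or mitosis may escape arrest and yield two damaged, EdU-negative G1 daughters. These probably account for some or all of the apparent G1 signal. Even a rise with dose would prove little, since inherited damage can rise too.

The plan needs a parallel series in which division is prevented, because being in G1 when fixed does not establish being in G1 when irradiated. At every dose, including zero, apply vehicle or 50 ng/mL nocodazole from 1 hour before exposure until fixation. Discard mitotic and 4N cells, and confirm that S/G2 nuclei still form foci. Subtract each series' own sham, and attribute to G1 only the response that withstands the block.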